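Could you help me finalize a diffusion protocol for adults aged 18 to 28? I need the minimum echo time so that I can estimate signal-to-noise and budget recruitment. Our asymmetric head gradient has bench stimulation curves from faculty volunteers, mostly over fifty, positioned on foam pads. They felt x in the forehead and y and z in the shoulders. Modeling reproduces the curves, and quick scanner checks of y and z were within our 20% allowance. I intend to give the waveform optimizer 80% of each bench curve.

An echo time calculated that way could be too short for your participants to tolerate, leaving your signal estimate optimistic and your recruitment budget too small. The x threshold could fall by around twice your allowance, and neither the modeling nor the shoulder axes can rule that out.

Facial thresholds rise especially fast with age and footward displacement. Your faculty were older, and their heads may have sat too far out, because shoulders prevent the opposite error. Here is my plan.

First, spend your scanner time on x. Recruit 20–30 people aged 18 to 28, since individuals differ more than twofold. Bringing back the faculty would test the setup but retain the age bias.

Second, use the study's RF coil at the deepest insertion you will allow. Measure the distance from the glabella, between the eyebrows, to isocenter on every localizer.

Third, at several rise times, increase amplitude until it is felt, refine in small steps, and note the site. Repeat 2 and 4 cm footward. Roughly 20 mT/m per centimeter is plausible, but that rests on one coil, so use your own slope.

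Fourth, fit all outcomes, including those of people who felt nothing at maximum output:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

P is the probability of sensation, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. The median is G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2. Evaluate it for your youngest, deepest participants and stay below it, since half would feel it.

Fifth, match age and position before pooling with bench data. Divide any leftover gap by your slope to see whether misplacement could plausibly explain it.

Finally, run the optimizer with the revised limits and recalculate echo time, signal and recruitment. Deliberate footward placement can buy back performance, although distortion and resolution loss become limiting past about 2 cm.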